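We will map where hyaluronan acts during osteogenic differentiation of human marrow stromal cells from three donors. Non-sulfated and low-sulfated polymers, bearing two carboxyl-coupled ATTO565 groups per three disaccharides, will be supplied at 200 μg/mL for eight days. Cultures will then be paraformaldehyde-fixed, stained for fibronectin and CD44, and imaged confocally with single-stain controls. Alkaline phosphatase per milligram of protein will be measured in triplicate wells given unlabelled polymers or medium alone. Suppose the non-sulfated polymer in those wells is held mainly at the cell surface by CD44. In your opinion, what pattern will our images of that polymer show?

The images will show where the conjugate goes, while the supposition concerns unlabelled hyaluronan. The two will agree only if labelling preserves CD44 binding, and that depends on where the dye sits and how much is attached.

Each hyaluronan disaccharide has one carboxyl group, so two dyes per three disaccharides means that about two-thirds of the carboxylates have become bulky amides. CD44 recognises a stretch of roughly three to four disaccharides, with carboxylates contributing to the contact. A dye on a few percent of the units would leave most sites intact. Here, assuming random substitution, only about 4% of three-disaccharide stretches and 1% of four-disaccharide stretches remain unmodified. Individual CD44 contacts are weak, and stable retention depends on many acting together, so this loss should greatly reduce binding.

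The dye also makes up roughly half the conjugate's mass. The chain loses much of its negative charge and gains many hydrophobic aromatic groups, favouring aggregation, nonspecific adsorption and endocytosis. Closely spaced rhodamines also quench one another, so brightness will be a poor guide to amount. Single-stain controls will detect none of these changes, and the alkaline phosphatase wells never test the conjugate.

The images will therefore probably show little CD44-dependent surface staining, even though the unlabelled polymer is held there. Any signal is most likely to appear as intracellular puncta and irregular deposits that match CD44 poorly, although their exact distribution cannot be predicted. This would not show where native hyaluronan acts. Both polymers should be relabelled at roughly one dye per 50 to 100 disaccharides, or at the reducing end. Surface binding of the non-sulfated probe should then be checked by competition with excess unlabelled hyaluronan or a CD44-blocking antibody.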